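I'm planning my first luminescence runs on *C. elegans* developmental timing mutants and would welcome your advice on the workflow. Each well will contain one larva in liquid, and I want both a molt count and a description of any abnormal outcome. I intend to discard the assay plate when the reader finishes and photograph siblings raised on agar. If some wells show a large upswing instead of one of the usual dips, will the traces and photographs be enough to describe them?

Keep the assay plate, because the worms you need to see are in it. An upswing that replaces a dip should be noted as a suspected defective molt. In *lin-28; lin-46* double nulls, it accompanies failed shedding of the pharyngeal cuticle at the fourth molt in liquid. Your strains may differ, and vulval bursting brightens a well too, so the traces won't identify the injury. Agar-grown siblings cannot be matched to a trace, and limited evidence suggests that the defect is specific to liquid culture.

Identify the affected molt by counting along each trace, as mutants may lag behind wild type. Stop the reader after the upswing and mount the worms individually, labeled by well. Alongside them, mount normally dipping animals of that genotype from the same plate, using wild type if you have none.

Take your photographs with differential interference contrast, scoring retained cuticle at the mouth, a torn pharynx and a ruptured vulva. Give completed and attempted molts separately, with your culture conditions. Make the head examination a fixed step before anyone writes "burst", "dead" or "finished molting early".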